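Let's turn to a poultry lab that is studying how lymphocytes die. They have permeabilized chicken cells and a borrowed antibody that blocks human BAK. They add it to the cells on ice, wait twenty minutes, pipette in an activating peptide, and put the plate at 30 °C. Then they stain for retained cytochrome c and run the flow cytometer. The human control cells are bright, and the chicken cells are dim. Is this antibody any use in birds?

You can't tell yet. Ask yourselves how much chicken BAK had antibody on it when the peptide arrived. If binding is slow in the cold, perhaps very little did. The plate was warmed eventually, but by then activation could be dismantling the epitope, and lost cytochrome c doesn't come back. Those bright cells only vouch for the human protein.

So change the order. Add antibody, warm the cells, wait, and add peptide last. Try 0.1 mg/mL for thirty minutes at 30 °C, beside a plate on ice, with both species on each. Leave peptide out of some warm wells, with and without antibody, to see whether the cells tolerate the wait. Then check by native gel shift that any gain in protection comes with more binding.

This is what the antibody 14G6 needs to block mouse BAK efficiently, possibly because a loop must swing out of its way. That's only one antibody, and chickens might simply lack the epitope. But the check is cheap, so do it before judging, and report the temperature with your answer.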